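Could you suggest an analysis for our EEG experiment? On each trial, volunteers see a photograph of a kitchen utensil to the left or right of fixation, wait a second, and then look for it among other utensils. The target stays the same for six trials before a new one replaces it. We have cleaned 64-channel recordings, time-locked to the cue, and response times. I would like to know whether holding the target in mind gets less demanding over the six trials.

Find out which late component you have before testing it. The usual measure is the late positive component (LPC), whose decline is read as easing demand. Photographs can fill that window with a negative slow wave instead. Its shrinkage raises the voltage, which an LPC reading would mistake for growing effort.

1. Reference to averaged mastoids, subtract a 200 ms pre-cue baseline, and pool target sides.
2. Average over repetitions, plot Fz, Cz and Pz separately, and map 475–700 ms. Sustained frontocentral negativity supports a slow wave, while centroparietal positivity supports an LPC.
3. For a slow wave, extract signed mean Cz voltage in that window per person and repetition.
4. Score the N2 (200–250 ms) and N400 (350–450 ms) separately.
5. Run a Greenhouse–Geisser-corrected ANOVA, keeping presentations one and two apart. Subtract the first presentation from the mean of the rest. A positive difference means a smaller negativity.

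The slow-wave interpretation has limited evidence behind it, so check that response times and contralateral delay activity also decrease before claiming reduced demand.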